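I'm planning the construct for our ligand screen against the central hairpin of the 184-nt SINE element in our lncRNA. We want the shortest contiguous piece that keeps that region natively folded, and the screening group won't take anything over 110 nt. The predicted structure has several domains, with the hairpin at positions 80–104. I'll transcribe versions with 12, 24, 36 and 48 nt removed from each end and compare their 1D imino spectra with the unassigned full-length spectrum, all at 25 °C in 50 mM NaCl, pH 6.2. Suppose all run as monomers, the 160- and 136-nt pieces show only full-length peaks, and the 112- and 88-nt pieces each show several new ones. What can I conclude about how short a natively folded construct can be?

Your four pieces would span positions 13–172, 25–160, 37–148 and 49–136. All contain the hairpin sequence, and all share essentially the same centre. The first two showing only full-length peaks would be good evidence that their remaining helices are native, making 25–160 your shortest supported construct.

The new peaks in the smaller pieces are unlikely to come from dimers, given that they run as monomers, or from conditions, which are matched. A freshly exposed helix end could shift a peak or two. Several suggest some altered pairing, but without assignments you cannot tell whether that involves the central hairpin or just the flanks.

Even if it is real refolding, the step from 136 to 112 nt removes both 25–36 and 149–160, and either loss alone could be responsible. In an RNA with several domains, the natural boundaries need not lie equally far from your hairpin. A symmetric cut can remove one strand of a helix and leave its partner free to pair somewhere new. A shorter, off-centre piece could fold properly by keeping the necessary side and dropping that stranded sequence. Your series never samples such pieces, so it sets no lower limit on length, and does not show that 110 nt is out of reach.

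I would conclude only that 136 nt very probably suffices and that the minimum remains unknown. Next, hold each end of that construct fixed in turn and trim the other, making 25–134 and 51–160, both 110 nt, and advance the one that best preserves the full-length pattern without new peaks. As one check, record the isolated hairpin, so you can look for its signals in both the full-length RNA and your candidate. I am sure the symmetric series cannot exclude a shorter native construct, but only moderately hopeful that one of these first two windows will land on suitable boundaries.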